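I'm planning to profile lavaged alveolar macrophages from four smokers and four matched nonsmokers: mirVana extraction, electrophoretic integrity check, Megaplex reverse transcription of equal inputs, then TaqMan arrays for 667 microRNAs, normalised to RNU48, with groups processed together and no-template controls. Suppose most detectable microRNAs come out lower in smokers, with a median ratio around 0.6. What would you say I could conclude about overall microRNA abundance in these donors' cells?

Between lavage and array, microRNA could be lost through degradation, extraction or inhibited reverse transcription. To mimic this result, the loss would have to be about 40%, specific to smokers, and spare RNU48. That is unlikely with intact RNA, an extraction that retains small RNAs and groups processed together. Smoke residues should largely be removed during purification, and remaining inhibitors would tend to affect the reference too.

The last step divides everything by RNU48, so a higher reference level in smokers would lower every ratio. It would need to rise about 1.7-fold, or 0.74 cycles, to explain the whole shift. Nothing given suggests such a rise, and equal inputs make it directly checkable: raw RNU48 Ct values should be similar between groups, while microRNA values should run about 0.7 cycles later in smokers.

With that seen in the run's own data, the reasonable conclusion is that mature microRNAs are broadly less abundant in these smokers' macrophages, with the typical detectable species about 40% lower relative to RNU48 and input RNA. The median does not measure total molecules per cell, since a few abundant species dominate that sum, and it does not establish the mechanism.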